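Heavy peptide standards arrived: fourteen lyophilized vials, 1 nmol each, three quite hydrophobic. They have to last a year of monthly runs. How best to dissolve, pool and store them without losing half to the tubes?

Make concentrated individual stocks, pool them once, and freeze single-use aliquots at minus 80. Adsorption mostly bites in dilute aqueous solution, so keep everything at micromolar concentrations with some acetonitrile until the day of use.

Let the vials reach room temperature and spin them before opening. Add 100 µL of 30% acetonitrile with 0.1% formic acid directly to each, giving 10 pmol/µL. Vortex, leave for 15 minutes, sonicate briefly in a bath and spin again. For the hydrophobic three, add 50 µL of 80% acetonitrile first, then 50 µL of 0.2% formic acid. If one recovers poorly, a little DMSO is the fallback, though it can oxidise methionine and cysteine. Very acidic peptides often prefer dilute ammonium bicarbonate, so check the supplier's solubility notes first.

Combine 50 µL of each stock and add 300 µL of the 30% solvent to make 1 mL at 500 fmol/µL per peptide. Dispense 20 µL portions into small, tightly capped low-bind polypropylene tubes, prewetting the tip because acetonitrile mixtures drip. That gives nearly fifty aliquots, with half of each stock frozen in reserve. Store them as frozen liquid, since hydrophobic peptides often redissolve incompletely after drying. If your endogenous targets differ greatly in abundance, adjust the pool so each standard lands within about tenfold of its target.

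Each month, thaw one aliquot, vortex well and spike it straight into your digests, ideally before cleanup so the standards track those losses. Keep the final acetonitrile below about 2 to 3% so early eluters still bind. If you need an intermediate dilution, make it fresh in a carrier such as 50 ng/µL of an unrelated protein digest, and discard leftovers.

Run the fresh pool now to record relative peak areas and check for unlabelled peptide. If the hydrophobic three later fall against the other eleven, suspect adsorption, starting with the dilution step and autosampler vial.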